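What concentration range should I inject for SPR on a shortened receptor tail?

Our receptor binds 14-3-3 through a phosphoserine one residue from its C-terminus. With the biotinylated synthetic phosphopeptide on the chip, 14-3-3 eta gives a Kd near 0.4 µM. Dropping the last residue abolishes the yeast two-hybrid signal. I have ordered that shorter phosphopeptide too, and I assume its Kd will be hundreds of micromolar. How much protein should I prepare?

Best answer: Plan for a Kd of about 1 to 10 µM, which is your parent value multiplied by roughly 3 to 25. That multiplier has a narrow evidence base, so confirm it with a pilot series.

Yeast must phosphorylate your tail before 14-3-3 can bind. The last residue helps the kinase as well as 14-3-3, and two moderate defects can together silence a reporter. Your chip carries peptide that is already phosphorylated, so it reveals only the binding defect.

Inject eta from 1 nM towards 100 µM, with unphosphorylated peptide on the reference surface. Fit the equilibrium response to baseline + amplitude × P/(Kd + P), where P is the injected concentration, and add points near the fitted Kd. Run the parent and a weak but functional native tail by SPR too, since surface and solution values can differ fivefold. If your mutant binds at least as tightly as that native tail, affinity alone cannot explain a loss of function.

Measure phosphorylation separately, using a short kinase reaction and a phosphate-affinity gel of the yeast extracts.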